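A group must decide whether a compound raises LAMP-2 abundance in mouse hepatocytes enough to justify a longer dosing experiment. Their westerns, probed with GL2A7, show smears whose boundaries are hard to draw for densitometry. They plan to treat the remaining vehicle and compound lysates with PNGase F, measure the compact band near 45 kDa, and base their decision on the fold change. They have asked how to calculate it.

A western band arises when transferred protein binds antibody. Within the linear range, signal = k × amount × recognition, where k covers transfer and detection. A signal ratio therefore measures abundance only when recognition is equal between samples and above zero.

For GL2A7, expect PNGase F to bring recognition close to zero, perhaps by removing a needed glycan or converting asparagine to aspartate. Both lanes would be blank, and the fold change would be background divided by background. Laboratories disagree on this loss, so check it with a spare aliquot.

It follows that the measurement requires an antibody validated on deglycosylated mouse LAMP-2. Try one against the unglycosylated cytoplasmic tail, noting which isoform it measures. Prepare digests beside identically handled mocks, and confirm that LAMP-1 shifts using C54H11.

Then measure the LAMP-2 product at roughly 40-50 kDa, subtract background and divide by that lane's total protein signal. Across independent cultures, fold change = mean normalized compound signal ÷ mean normalized vehicle signal. Base the dosing decision on that ratio.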